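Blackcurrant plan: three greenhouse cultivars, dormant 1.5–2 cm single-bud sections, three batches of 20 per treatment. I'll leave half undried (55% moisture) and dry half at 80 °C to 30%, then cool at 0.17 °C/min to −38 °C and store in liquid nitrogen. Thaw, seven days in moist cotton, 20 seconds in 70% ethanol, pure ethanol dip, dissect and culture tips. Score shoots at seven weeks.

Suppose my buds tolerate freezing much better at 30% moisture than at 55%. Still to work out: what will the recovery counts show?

Your comparison depends on the buds being alive when cooling starts, so look closely at the drying step. Going from 55% to 30% moisture on a fresh-weight basis means removing about two-thirds of their water. Through bark and bud scales, that will probably take tens of minutes to hours at 80 °C, whereas pieces this small heat up within minutes. Evaporation will cool them somewhat, but it would have to hold them below roughly 45 to 50 °C throughout, which is unlikely for covered woody tissue. Dormancy will not protect moist meristems from that heat.

Rehydration, ethanol and dissection could also cost you some tips. However, the ethanol exposure is brief, the scales shield the meristem, and both groups get the same handling, so these steps are unlikely to decide the comparison.

I expect zero or nearly zero shoots from the dried sections in all three cultivars. The undried sections should give some recovery, depending on how well the greenhouse plants have hardened, because slow cooling to −38 °C itself draws water out of their cells. Your counts will therefore favour 55%, or show failure in both groups if hardiness is poor, even though living buds tolerate freezing better at 30%. The dried buds will have died before reaching the freezer.

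Dry the experimental sections at about −4 to −5 °C over days to weeks, following their weight, and use the oven only on sacrificial samples to determine dry mass. Include dried and undried unfrozen controls, taken through the same rehydration and culture, to separate drying injury from freezing injury.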